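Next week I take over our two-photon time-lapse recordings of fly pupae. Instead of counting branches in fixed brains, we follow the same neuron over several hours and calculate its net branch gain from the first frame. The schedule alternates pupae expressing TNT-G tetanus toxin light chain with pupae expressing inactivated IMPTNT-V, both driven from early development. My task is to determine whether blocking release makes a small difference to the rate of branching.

Every scheduled pupa expresses some form of the toxin, even in frame one, so using each cell as its own reference gives me no untouched baseline. IMPTNT-V may be weakly active and can itself shift branching, which could shrink a subtle rate difference. With evidence from just one neuron type, I need to test ours.

I'll interleave matched pupae carrying only driver and reporter, then estimate all three pairwise rate differences with confidence intervals. TNT-G against reporter-only gives the full change, IMPTNT-V against reporter-only shows what we would have overlooked, and TNT-G against IMPTNT-V gives the remainder.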